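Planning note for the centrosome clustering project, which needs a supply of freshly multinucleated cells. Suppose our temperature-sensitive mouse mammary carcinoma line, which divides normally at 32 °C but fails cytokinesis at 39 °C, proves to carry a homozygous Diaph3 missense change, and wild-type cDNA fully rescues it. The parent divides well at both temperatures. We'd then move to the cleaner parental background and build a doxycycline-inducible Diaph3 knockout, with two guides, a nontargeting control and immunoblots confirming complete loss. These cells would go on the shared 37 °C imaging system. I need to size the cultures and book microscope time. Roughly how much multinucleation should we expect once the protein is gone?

The natural reading is that the missense protein works at 32 °C and fails at 39 °C, so removing it should block cytokinesis at any temperature. Diaph3 is a formin that helps build the contractile ring, and on that account most cells would become multinucleated within a few cycles.

Suppose, though, that the knockout divides normally. This could happen if the mutant protein is already largely inactive at 32 °C, and the cell needs Diaph3 only when hot. Other actin nucleators, such as Diaph1, might sustain the furrow at lower temperatures but fall short at 39 °C. Rescue by wild-type cDNA fits both accounts, as does normal division of the parent. Those results identify the gene without showing that its product is heat labile. Two guides and immunoblots address off-target effects and residual protein, but cannot settle this distinction.

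The first account requires a substitution that leaves the protein functional at one temperature and disables it seven degrees higher. Selection for temperature sensitivity does enrich for such alleles, but it also recovers ordinary damaging mutations in genes with a partial backup. Since mammalian cells have several related formins, and nothing here shows that Diaph3 is needed at 32 °C, the second account is at least as credible. The imaging temperature of 37 °C is untested and may fall below the threshold for failure.

No dependable percentage follows, but the prudent planning expectation is low multinucleation at 37 °C, possibly just a background of a few percent, with substantial failure much likelier at 39 °C. Confidence in that is moderate. Before sizing cultures or booking time, count multinucleated cells in a small induced pilot with controls at 32, 37 and 39 °C. Meanwhile, keep the original mutant shifted to 39 °C as the supply.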